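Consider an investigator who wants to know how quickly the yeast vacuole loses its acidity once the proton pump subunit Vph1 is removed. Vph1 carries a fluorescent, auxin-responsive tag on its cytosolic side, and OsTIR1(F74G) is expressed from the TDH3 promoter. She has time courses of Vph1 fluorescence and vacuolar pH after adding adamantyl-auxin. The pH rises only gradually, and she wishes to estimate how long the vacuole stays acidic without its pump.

The TDH3 promoter is the detail that matters. Such strong receptor expression can erode Vph1 before treatment yet leave more afterwards, so lingering acidity may reflect surviving pumps. Before estimating anything, repeat the experiment with ADH1 driving the receptor. This moderate level is already sufficient, and with 0.5 µM adamantyl-auxin it can remove about 90% of Vph1 within 30 minutes and over 95% within 60. The penalty depends on the target, so compare background-corrected fluorescence in both strains. Then interpret the pH curve against the measured loss of Vph1.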